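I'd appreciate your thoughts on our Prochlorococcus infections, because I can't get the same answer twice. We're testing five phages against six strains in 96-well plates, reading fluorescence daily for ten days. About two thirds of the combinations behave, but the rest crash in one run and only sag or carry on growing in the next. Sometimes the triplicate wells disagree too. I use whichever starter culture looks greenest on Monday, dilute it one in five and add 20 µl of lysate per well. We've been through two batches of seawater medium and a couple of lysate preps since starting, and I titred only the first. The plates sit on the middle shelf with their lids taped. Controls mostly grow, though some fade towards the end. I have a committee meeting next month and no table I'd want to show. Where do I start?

Start with the starter cultures. The greenest is often nearing stationary phase, so your cells differ in both physiology and number each Monday. Keep all six strains in exponential growth for three transfers, then start each at a fixed density, around 10^7 cells per ml.

Next comes phage dose, since an untitred prep could easily differ tenfold, and borderline pairs would show that first. Titre each current lysate by endpoint dilution on its usual host, store it dark at 4 °C, and use only those stocks and one medium batch.

The fading controls and disagreeing wells also suggest plate stress. Fill the outer wells with sterile water, check that light is even, and rotate the plates daily. If controls still fade, move to acid-washed glass tubes.

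To separate these causes, take two erratic pairs and one reliable pair, and test exponential and old starters at matched density with 0, 0.01, 0.1 and 1 infectious phage per cell. Whichever factor flips the outcome is your culprit.

Then run the full panel twice from independent cultures, scoring infected against control fluorescence only while controls are growing. Pairs that still sag may be inefficient infections, so check whether their phage titre rises.

You already have about twenty consistent combinations to show the committee. Label the rest as partial or unresolved.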